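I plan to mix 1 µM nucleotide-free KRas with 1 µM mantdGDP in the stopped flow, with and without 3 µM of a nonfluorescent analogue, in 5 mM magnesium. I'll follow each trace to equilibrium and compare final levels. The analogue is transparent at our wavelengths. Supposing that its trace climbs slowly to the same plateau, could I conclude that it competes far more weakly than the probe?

A slow climb invites caution, because a model that fixes one contribution wrongly pushes the error into whatever it estimates. In lifetime measurements of protein association, borrowing the wild type's fluorescence baseline can misstate a mutant's binding, since mutations sometimes shift that baseline for unknown reasons. Here the risky assumption would be that all the KRas is ready to bind. Some appears to convert slowly from a non-binding state, which should distort the competitor's fitted rates.

That error, however, requires you to assign the climb to a reaction, and you are comparing equilibrium levels. Late-converting protein has joined in by then, and it faces the same choice between the two ligands.

So yes, an unchanged plateau despite a threefold excess means that the analogue binds that site much more weakly than mantdGDP, if at all. Compare the final levels as planned and report that ranking.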